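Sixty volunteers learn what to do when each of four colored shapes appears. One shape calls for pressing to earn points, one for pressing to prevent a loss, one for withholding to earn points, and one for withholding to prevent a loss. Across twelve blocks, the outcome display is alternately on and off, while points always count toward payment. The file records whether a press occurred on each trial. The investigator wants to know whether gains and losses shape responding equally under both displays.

Split the data into all four conditions under each display, and expect the larger Pavlovian bias with the display off. The reason follows from how presses become scores.

For one person and block, let a, b, c and d be the press probabilities for go-to-win, go-to-avoid, nogo-to-win and nogo-to-avoid. The accuracies are a, b, 1 − c and 1 − d. Bias is the advantage of the cue-compatible conditions:

B = (a − b) + [(1 − d) − (1 − c)] = (a + c) − (b + d).

Overall accuracy is a different combination:

A = 1/2 + (a + b − c − d)/4.

If hiding outcomes lowered every probability equally, B would stay put, as a neutral test should. In practice, the drop tends to concentrate on loss cues. Let b fall by x and d by y. Then B gains x + y, while A changes by (y − x)/4. Whenever y exceeds x, bias and accuracy rise together. Because the drops add, modest changes can make B about 1.4 times as large. This ratio is provisional and may fail in clinical samples, extended extinction or unpaid blocks.

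To estimate your own change in B, fit accuracy ~ action × valence × block type × centered block number as a mixed model. With nogo, avoid and display-off at +0.5 and the rest at −0.5, action × valence equals B, and its interaction with block type equals the increase. Give that term a participant random slope where estimable. Off blocks occur later and B can drift either way, so examine the time trend and contrast neighboring blocks for curvature.

Since B merges distinct changes, report each condition's shift, A, and go minus nogo accuracy.

Finally, probabilities are bounded. When a is near 1, uniform caution barely moves it, so B can rise without stronger Pavlovian influence. A trial-level logistic refit tests this dependence on scale. Diminished perceived control remains another possible cause, so measure or manipulate it, and compare models freeing go bias, Pavlovian weight or both across displays.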